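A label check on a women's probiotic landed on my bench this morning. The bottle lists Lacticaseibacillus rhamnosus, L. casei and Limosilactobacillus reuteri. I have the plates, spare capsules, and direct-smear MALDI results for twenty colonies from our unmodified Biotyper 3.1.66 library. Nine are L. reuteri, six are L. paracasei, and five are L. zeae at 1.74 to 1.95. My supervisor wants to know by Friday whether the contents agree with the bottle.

The five L. zeae calls decide this job. I could easily assign them to the listed L. casei, since it is the nearest relative and has a single reference spectrum. I would then report L. rhamnosus missing, reasoning that thirteen references should have caught it. But plentiful references do not guarantee a match. Under these conditions, L. zeae at 1.7–2.0 is most likely L. rhamnosus, so I will test for that first.

1. I will read the ranked matches. A near tie between L. casei and L. zeae well above 2.0 would tentatively favor L. casei, but these five do not score that high.
2. I will respot them with 70% formic acid, which may improve the spectra.
3. I will run L. rhamnosus primers known to exclude L. zeae and L. casei. My positive control will be L. rhamnosus, and my negatives will be L. zeae, L. casei and L. paracasei.
4. For any negative, I will check that the DNA amplifies, try L. casei and L. paracasei assays, and then sequence housekeeping genes or the genome.
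5. I will confirm positives independently. Sequencing 16S can support L. rhamnosus, although it separates L. casei from L. zeae poorly.
6. I will compare with the bottle. Its L. rhamnosus claim supports my expectation. The L. paracasei calls are probably right and may explain the L. casei claim, since strains sold under that name often prove to be L. paracasei.

If anything still seems absent, I must consider sampling. Detecting a species at colony fraction p with 95% probability takes ln(0.05)/ln(1−p) random picks, or 29 at one tenth. I will therefore run PCR on pooled plate growth and capsule powder. A signal only in the powder would suggest scarce or nonculturable cells.

My expectation rests on thin evidence, so no name changes until it is confirmed.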